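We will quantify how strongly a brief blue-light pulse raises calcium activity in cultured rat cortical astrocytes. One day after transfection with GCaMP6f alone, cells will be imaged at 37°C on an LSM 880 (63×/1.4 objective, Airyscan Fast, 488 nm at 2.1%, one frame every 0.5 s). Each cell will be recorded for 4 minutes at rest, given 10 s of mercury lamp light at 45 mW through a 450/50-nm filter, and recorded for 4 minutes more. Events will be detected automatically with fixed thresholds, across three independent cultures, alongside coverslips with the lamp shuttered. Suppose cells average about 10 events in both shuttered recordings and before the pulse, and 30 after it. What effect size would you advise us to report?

The 488 nm imaging laser is itself blue light, so it is worth asking whether it provokes calcium events in cells being tested for a blue-light response. To account for the increase, it would have to drive activity upward between the first and second recordings. The shuttered coverslips receive the same scanning for the same time and stay at about 10 events in both, so that is not happening. Any steady contribution to resting activity is shared by both groups and is simply part of the baseline under these imaging conditions. The rise can be attributed to the lamp pulse.

Report a threefold increase in event frequency, from about 10 to 30 events per cell per 4 minutes, or from 2.5 to 7.5 events per minute. The absolute effect is about 20 additional events per cell, equivalent to 5 per minute or a 200% increase. Because the shuttered cells have an after-to-before ratio of about 1, the control-adjusted effect is also threefold.

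Calculate that ratio for each of the three cultures and show all three values alongside the paired cell data. For a 95% confidence interval, use the culture-level log ratios or a mixed count model with cells nested within cultures, testing the interaction between lamp exposure and recording period. State the imaging settings and the pulse parameters (10 s, 45 mW, 450/50 nm) with the result.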